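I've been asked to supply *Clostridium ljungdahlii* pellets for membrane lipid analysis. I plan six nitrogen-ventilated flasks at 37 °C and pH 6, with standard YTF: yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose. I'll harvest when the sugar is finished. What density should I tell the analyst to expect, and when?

I'm asking for a lot of product while trusting a rich-looking medium to cover every minor requirement. Cells that can't make an ingredient can only work as far as its supply allows. Fly cells overproducing Hedgehog protein are like this: its maturation consumes cholesterol, even complete medium can provide too little, and they look like poor secretors.

My cells can't make metals, and theirs come only as passengers in yeast extract and tryptone. Any shortage would shrink my pellets, and I'd probably blame the falling pH.

Reasoning won't tell me which metal, but for this organism it's known: standard YTF has too little iron. As written, I should expect about OD 1.2 after two days, reproducibly and with all the fructose used. With 20 µM extra iron(II), I should get about OD 2 in one day.

So I'll add 8 mg/L ammonium iron(II) sulfate hexahydrate to every flask and quote the second estimate provisionally, as our ingredient lots may differ. On the first run I'll sample sugar and OD often, checking that consumption keeps accelerating and doesn't flatten while fructose remains.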